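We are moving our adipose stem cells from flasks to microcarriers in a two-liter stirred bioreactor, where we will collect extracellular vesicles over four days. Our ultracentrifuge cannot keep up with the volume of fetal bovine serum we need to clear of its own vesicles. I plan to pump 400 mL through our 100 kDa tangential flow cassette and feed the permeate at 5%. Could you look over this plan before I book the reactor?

Clear the serum by polyethylene glycol (PEG) precipitation instead. A 100 kDa cassette sieves by size just as a spin filter does, so much of the protein and growth factor activity stays in the retentate with the vesicles. Cells fed the permeate can remain alive yet be slow to cover their carriers. Precipitation removes a similar share of particles and can leave roughly four times as much protein.

Stir 100 mL of sterile 50% w/v PEG 6000 into your 400 mL of serum, giving 10% PEG. Leave it overnight at 4°C, spin at 1,500 × g for 30 minutes, and sterile-filter the supernatant. Feed that liquid at 5%.

The recipe has had little independent testing, so run small spinner cultures first. Count cells through all four days against 4% untreated serum, which matches the dilution. A live/dead stain cannot replace those counts.

Run a cell-free spinner too, and subtract its particle count after identical processing. Because the medium carries up to 0.5% PEG, give later activity assays both this blank and a PEG-only control.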